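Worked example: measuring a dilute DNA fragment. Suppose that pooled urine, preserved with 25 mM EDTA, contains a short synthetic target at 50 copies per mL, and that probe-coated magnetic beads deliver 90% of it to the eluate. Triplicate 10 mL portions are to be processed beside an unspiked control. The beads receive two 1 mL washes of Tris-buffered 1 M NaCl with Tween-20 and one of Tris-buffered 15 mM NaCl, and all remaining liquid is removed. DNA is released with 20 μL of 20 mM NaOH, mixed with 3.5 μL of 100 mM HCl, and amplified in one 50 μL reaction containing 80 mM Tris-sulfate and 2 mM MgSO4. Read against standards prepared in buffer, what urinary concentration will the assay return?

Each 10 mL portion contains 500 copies, and 90% recovery puts 450 in the eluate. The whole 23.5 μL goes into one reaction, so there is no further sampling loss.

Buffer standards will read those copies correctly provided the eluate amplifies equally well. The EDTA deserves a quick calculation, since 25 mM would overwhelm the reaction's 2 mM magnesium. Suppose, generously, that 20 μL stays with the beads at each transfer. Each 1 mL wash then dilutes it about 50-fold, and three washes bring the EDTA to roughly 0.2 μM, even before the last liquid is removed. That is ten thousand times less than the magnesium and cannot matter. Soluble urinary inhibitors are diluted in the same way, and the final low-salt wash removes the 1 M NaCl.

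The elution reagents do enter the reaction. The NaOH supplies 20 μL × 20 mM = 400 nmol of base, and the HCl supplies 3.5 μL × 100 mM = 350 nmol of acid. The remaining 50 nmol is 1 mM in 50 μL, which 80 mM Tris absorbs with very little change in pH. Neutralization adds 7 mM NaCl, which PCR readily tolerates. Samples and standards should therefore amplify alike.

At 450 copies, random sampling contributes a standard deviation of about 21 copies, or 5%, and ordinary qPCR variation will add some scatter among the triplicates. The unspiked control should be negative because the target is synthetic.

Dividing 450 copies by the original 10 mL, the assay will return **about 45 copies per mL**, or 90% of the true concentration.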